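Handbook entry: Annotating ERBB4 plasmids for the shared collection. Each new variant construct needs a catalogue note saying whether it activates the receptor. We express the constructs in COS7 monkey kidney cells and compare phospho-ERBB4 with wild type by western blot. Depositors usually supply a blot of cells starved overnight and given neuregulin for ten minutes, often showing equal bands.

1. Enter such matches as "undetermined", because activating variants can resemble wild type after a short starvation and pulse.
2. Compare wild type with activating S303F over several days without serum, including day 4. Differences can take days to emerge, and the best duration is unsettled.
3. Blot candidates when those controls separate, with and without continuous 50 ng/mL neuregulin-1β, so that phosphorylation is measured under the deprivation used to test growth.
4. Divide phospho/total ERBB4 by the same-condition wild-type ratio. Reproducible excess indicates activation, while negatives need a second cell model.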